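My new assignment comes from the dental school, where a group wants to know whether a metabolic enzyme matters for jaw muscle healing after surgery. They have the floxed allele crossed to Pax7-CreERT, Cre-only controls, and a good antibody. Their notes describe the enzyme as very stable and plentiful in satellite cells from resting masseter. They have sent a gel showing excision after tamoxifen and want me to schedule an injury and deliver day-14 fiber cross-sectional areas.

The gel tells me about DNA, but healing will depend on how much enzyme is left. A stable protein in a cell that seldom divides can long outlast its gene. CaMKII seems to do so for three months or longer in satellite cells. If this enzyme behaves similarly, the customary short wait could produce normal fibers even if the enzyme matters, and a longer wait might do no better.

I will start by blotting masseter satellite cells straight after isolation from tamoxifen-treated mice. Expanding them first would dilute the very protein I am looking for. If it has already vanished, one injury will do. Otherwise I need two, with the first serving to use up the inherited supply. Every genotype will go through the same sequence.

1. I will dose tamoxifen daily for six days and weekly thereafter through week 8. That regimen is meant for mice starting at four weeks old, so older animals need a pilot.
2. At week 8 I will injure the masseter, forcing satellite cells to multiply and rebuild it with recombined nuclei.
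3. I will give it eight weeks to heal.
4. At week 16 I will take myoblasts from the healed muscle of extra mice and blot them alongside controls. This decides whether we continue. If I see a band, I will investigate incomplete recombination and stray fibroblasts.
5. I will also section healed muscles for fiber size and Pax7 counts, so that I can recognize damage carried forward.
6. When the enzyme is demonstrably gone, I will injure the same site in the main cohort and measure full cross-sections 14 days afterward.

These intervals come from thin evidence in limb muscle, so I must check histologically that the masseter has finished repairing. I will budget six to eight mice per group, plus the extras, and adjust for pilot variability. My report will attribute any deficit to the muscle lineage, since fibers and stem cells will both carry the deletion.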